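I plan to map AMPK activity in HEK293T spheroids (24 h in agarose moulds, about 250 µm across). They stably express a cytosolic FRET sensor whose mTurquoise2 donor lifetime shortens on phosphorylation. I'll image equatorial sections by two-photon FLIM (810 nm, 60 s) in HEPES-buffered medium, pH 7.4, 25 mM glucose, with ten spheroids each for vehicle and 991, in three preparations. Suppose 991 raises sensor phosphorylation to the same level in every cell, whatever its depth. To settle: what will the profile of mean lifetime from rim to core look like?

With phosphorylation uniform, a lifetime gradient would need either a depth-dependent change in the fluorophores or a depth-dependent contribution from other light.

Oxygen is the supply most likely to run low. Taking rough values of 0.02–0.04 mM/s for consumption and 2,000 µm²/s for diffusion, the drop across a 125 µm radius (consumption times radius squared, divided by six times the diffusion coefficient) is about 25–50 µM, against roughly 200 µM in aerated medium. Unstirred medium adds to this, but anoxia is unlikely. The protein barrel also shields the chromophore from oxygen quenching, and most of the sensor matured with ample oxygen. Glucose at 25 mM is in large excess, and heat diffuses across the spheroid in about a tenth of a second, so metabolic warming is negligible.

Acid could accumulate centrally, but probably by only a tenth or two of a pH unit in the cytosol. With a pKa near 3, mTurquoise2 would barely respond. A yellow acceptor is more sensitive, but for a Venus-like pKa near 6, a fall from pH 7.3 to 7.1 protonates only about another 3% of acceptors. That would shift lifetime by roughly 10–20 ps, against a plausible drug response of 100–300 ps.

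Scattering dims the core, perhaps severalfold, but does not appreciably alter a nanosecond decay. Short-lived autofluorescence could bias dim regions, yet NAD(P)H is weakly excited at 810 nm and should be minor beside a well-expressed sensor. Pooling 60 s of photons into concentric rings should give ample counts.

The profile with 991 should therefore be essentially flat from rim to core, at a shorter lifetime than vehicle, with somewhat noisier values centrally. Any residual slope should be small beside the drug response.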